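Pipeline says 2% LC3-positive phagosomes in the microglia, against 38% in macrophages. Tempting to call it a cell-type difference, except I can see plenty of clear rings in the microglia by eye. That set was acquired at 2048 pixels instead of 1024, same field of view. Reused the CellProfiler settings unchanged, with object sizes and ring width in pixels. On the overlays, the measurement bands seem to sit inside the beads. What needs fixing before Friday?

The pixel settings need rescaling. At 2048 pixels over the same field, each bead is twice as wide in pixels, so the old settings probably split or undersize the beads and put the band inside the LC3 ring. The 2% is not usable yet.

1. Save a copy of the pipeline and double every length, including diameter limits, smoothing scales, declumping distances, expansion steps and ring width. Multiply area limits by four. Alternatively, put a Resize step of 0.5 on every channel at the start and keep the old settings, which is quicker and matches the sampling.

2. Check overlays on a few fields. Each bead should be one object, with the band covering the visible ring. If the masks are still too small, adjust the bead threshold and declumping.

3. Recheck the positivity cutoff, since pixel dwell time, noise and background may differ. Use ring intensity relative to nearby cytoplasm, with the same rule for both cell types.

4. Score about 100 phagosomes per cell type by eye, blinded if possible, and compare with the pipeline before rerunning everything.

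There should be no need to reacquire. If the automated and manual scores still disagree by Friday, present the manual counts as preliminary, and only call it a cell-type difference if it holds across independent experiments.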